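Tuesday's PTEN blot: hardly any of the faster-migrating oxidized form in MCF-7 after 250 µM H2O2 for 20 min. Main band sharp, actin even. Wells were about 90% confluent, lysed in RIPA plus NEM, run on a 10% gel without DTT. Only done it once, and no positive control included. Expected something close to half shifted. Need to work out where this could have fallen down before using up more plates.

My best bet is too little peroxide per cell, with sampling too late. At 90% confluence the cells clear it quickly, especially if the medium contains pyruvate, and PTEN can be re-reduced by 20 minutes. Next I'd suspect old peroxide, then hydrolysed NEM. The gel should be fine, provided no reducing sample buffer ran in neighbouring lanes.

I'll use one plate with fresh peroxide in serum-free, pyruvate-free medium: untreated, 250 µM for 5 and 20 minutes, and 1 mM for 5 minutes as the positive control. I'll lyse in fresh 40 mM NEM and run 50 kDa well down the gel, with a DTT-treated aliquot set apart.

A shift only early means timing, and only at 1 mM means dose. If nothing shifts, I'll try a TCA stop before alkylating.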